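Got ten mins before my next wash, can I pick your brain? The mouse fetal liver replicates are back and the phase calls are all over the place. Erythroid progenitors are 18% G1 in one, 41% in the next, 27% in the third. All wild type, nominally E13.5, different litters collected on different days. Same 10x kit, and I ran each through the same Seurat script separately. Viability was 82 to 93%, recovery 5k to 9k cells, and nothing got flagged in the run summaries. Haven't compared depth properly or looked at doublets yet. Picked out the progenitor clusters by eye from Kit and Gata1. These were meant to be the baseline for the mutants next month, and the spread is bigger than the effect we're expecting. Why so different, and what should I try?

My bet is the analysis: Seurat's phase scores are relative to each object, and clusters picked by eye will contain different erythroid stages. I'd work in this order:

1. Merge the raw counts, join layers, normalize and score once. Define progenitors once too, adding Tfrc, Car1 and globin levels, since Gata1 spans several stages. If the spread collapses, you've found the cause.

2. Compare median UMIs within progenitors, because shallow cells drift into G1. If the 41% sample is shallowest, downsample to matching depth and rescore. Check ambient globin too, and run scDblFinder per sample, as 9k cells will carry more doublets than 5k.

3. Compare maturation across litters. Nominal E13.5 can vary by half a day, while the liver is changing fast. If G1 fractions agree within matched erythroid stages, the difference is composition, so report them by stage.

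If the spread persists, measure phase by flow, using a 30-minute EdU pulse, a DNA stain, Kit, CD71 and Ter119. That is the better readout for a small effect anyway. Seurat's G1 only means both scores were negative, so even consistent G1 calls could include S-phase cells if its human tumor markers suit your progenitors poorly.

For next month, use wild-type littermates as the baseline, processed alongside the mutants with the same time to capture. Aim for at least four embryos per genotype across three litters, hashtag them into shared lanes, and treat each embryo as a replicate, with litter in the model.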